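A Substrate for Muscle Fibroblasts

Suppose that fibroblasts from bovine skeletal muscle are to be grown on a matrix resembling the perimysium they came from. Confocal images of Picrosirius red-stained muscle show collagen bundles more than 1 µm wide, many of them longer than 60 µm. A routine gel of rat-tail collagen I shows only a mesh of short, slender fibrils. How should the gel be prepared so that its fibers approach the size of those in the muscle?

Most people would first try gelling at 4 °C, which enlarges fibers but tends to fall short of such bundles. Instead, crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, roughly 200 mg/mL. Mix neutralized 2.25 mg/mL collagen 1:1 with 400 mg/mL PEG in PBS, incubate for one hour at 37 °C, and wash twice with PBS. At equal occupancy, larger PEG yields shorter, thinner fibers, possibly because viscosity hinders assembly, and uncrowded gels are finest. The evidence is limited, so confirm dimensions by confocal reflectance.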